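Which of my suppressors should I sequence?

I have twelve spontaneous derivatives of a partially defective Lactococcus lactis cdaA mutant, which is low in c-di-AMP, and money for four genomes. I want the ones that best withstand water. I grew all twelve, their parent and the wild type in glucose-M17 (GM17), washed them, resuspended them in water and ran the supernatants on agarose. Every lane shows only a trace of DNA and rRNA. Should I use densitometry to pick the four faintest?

Regrow the whole panel in glucose-yeast extract broth (GY) without added NaCl before picking anything. Your parent barely lysed, so a faint lane cannot yet indicate suppression. GM17 can leave fragile cells fairly resistant to water, and densitometry might only rank noise.

Keep GM17 for starters. Dilute them 1:100 into GY (13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter) and harvest near OD600 0.5. Wash 1.5 mL of each as before, resuspend in 100 µL of water, and within a minute spin at 17,000 × g for 3 minutes. Load 20 µL of supernatant.

Also grow the parent in GY with 0.05-0.2 M NaCl to see what rescue looks like. That protection survives washing, so leave salt out of the cultures you are ranking.

Once the parent clearly releases more than the wild type, sequence derivatives that repeatedly resemble the wild type. The medium effect rests on limited, qualitative evidence, so if those two controls still look alike, check the washes for early lysis and try another broth.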